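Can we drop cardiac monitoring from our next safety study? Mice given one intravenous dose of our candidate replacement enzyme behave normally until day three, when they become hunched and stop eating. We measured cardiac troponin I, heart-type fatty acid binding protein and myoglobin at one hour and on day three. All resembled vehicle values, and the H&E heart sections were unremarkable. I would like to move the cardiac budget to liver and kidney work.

Results like yours can come from an unharmed heart, but they also arise when the heart leaks proteins between the two bleeds. At one hour, injury may not have started. Markers can then climb while the mice look well and subside before they sicken, although the damage remains. H&E sections can look normal in mice with high troponin, so yours cannot close that gap.

Keep the cardiac budget until you have done the following.

1. Confirm from your cage records how long the mice appear healthy.
2. Bleed groups at about 24 and 48 hours, adding 6–8 hours if you can. This matters most. Labs differ on whether troponin falls after 36 hours or is still clearly raised at 48, so you need both main times. Advance the 24-hour bleed if signs begin near it.
3. If animals are available, expand to 2, 6, 12, 24, 36, 48 and 72 hours, within humane endpoints. Carry the earliest clear rise and a later elevated time into the safety study.
4. Add a bleed during illness only once the healthy-looking period is covered. A normal value then cannot exclude injury.
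5. Bleed vehicle controls identically at every time, preferably avoiding cardiac puncture. Look for agreement among the markers, but trust troponin most because skeletal muscle also releases the other two.
6. Fix heart tissue in glutaraldehyde for electron microscopy, including hearts from mice euthanized for illness. Neither normal light microscopy nor a normal day-one echocardiogram should overrule raised troponin.

These times rest on limited work with one protein agent, and results across labs are mixed, so use step 3 to check them for your enzyme. If troponin rises, retain cardiac monitoring. If it does not, you have better grounds for moving the money, though the finding applies only to the hours sampled.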